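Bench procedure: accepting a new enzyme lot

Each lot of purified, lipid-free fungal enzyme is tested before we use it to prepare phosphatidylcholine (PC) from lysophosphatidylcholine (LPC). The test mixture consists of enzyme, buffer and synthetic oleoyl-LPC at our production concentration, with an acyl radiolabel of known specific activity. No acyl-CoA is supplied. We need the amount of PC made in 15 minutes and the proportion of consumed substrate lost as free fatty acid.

This mixture contains no biological membranes, so all its LPC comes from the stock. Microsomal partitioning assays need a dose matched to their endogenous LPC, since an excess may favour hydrolysis. They also need a dilution correction and allowance for PC passing into diacylglycerol. Here there is neither a native pool nor membrane machinery for that conversion, and the standard calculation applies.

1. Keep LPC at the production concentration, because that is where the lot must perform.
2. Incubate the new lot, a reference lot and an enzyme-free blank for 15 minutes at the production temperature. The controls reveal day-to-day drift and background breakdown.
3. Extract the lipids, separate them by thin-layer chromatography, and count LPC, PC and fatty acid. Check total recovery to detect handling losses, then subtract the blank from each product.
4. Divide PC counts by twice the stock specific activity to obtain nanomoles, since each PC takes two acyl groups from LPC.
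5. Divide fatty acid counts by PC plus fatty acid counts to obtain the proportion lost. Accept the lot if both values meet the specification.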